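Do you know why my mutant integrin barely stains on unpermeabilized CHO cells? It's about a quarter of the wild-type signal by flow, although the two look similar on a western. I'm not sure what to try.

Most likely the mutant folds or pairs poorly and stays in the ER, which a total western wouldn't reveal. It could also have lost your antibody's epitope, especially if that antibody is conformation sensitive.

Stain with an antibody against another domain, and run an Endo H digest on the lysates. Normal staining with the second antibody means you just need to switch antibodies, whereas mostly Endo H-sensitive protein indicates retention.

For retention, cotransfect the partner subunit and try 30 degrees for 24 to 48 hours. If the protein is mature but surface biotinylation confirms low levels, check for faster internalization.

Detach with EDTA, since the mutant may be more trypsin sensitive. If expression stays low, sort wild type and mutant to matched surface levels before comparing function.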